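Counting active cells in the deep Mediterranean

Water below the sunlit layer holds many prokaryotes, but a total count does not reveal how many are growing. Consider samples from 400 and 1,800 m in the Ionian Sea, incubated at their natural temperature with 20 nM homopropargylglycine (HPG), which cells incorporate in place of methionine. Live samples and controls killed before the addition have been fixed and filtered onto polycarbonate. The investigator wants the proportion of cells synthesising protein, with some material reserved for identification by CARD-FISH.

A slowly growing cell contains little HPG and is easily lost in the surrounding glow. Anyone trained in CARD-FISH will be inclined to coat the filter with agarose at once, but doing so before the click reaction about doubles that glow, possibly by trapping dye. The reagent matters as well. Picolyl azide chelates the copper catalyst and reveals roughly twice as many cells as ordinary azide. Extra copper or ordinary azide does not close the gap.

Begin, therefore, with uncoated wedges of both live and killed filters. Enzyme treatment appears unnecessary for clicking. Immerse each in 300 µl of freshly prepared copper click mixture containing 5–10 µM Alexa Fluor 488 picolyl azide, and leave it in the dark for 30 minutes at room temperature. Give three washes in about 20 ml of ultrapure water, then dry at 37 °C for 10 minutes. Only at this point should pieces for CARD-FISH be embedded in 0.1% low-melting agarose, permeabilised and hybridised.

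Next remove the membrane, on which background is about three times that on glass. Place the wedge, cells downward, on a thin film of 3% gelatine on a slide, and lift it away when dry. Expect to recover most cells, whereas freeze transfer may lose half or more. Verify this against starting counts and by examining the spent filter, since fragments may add 10–20% to totals.

Photograph at least 800 DAPI-stained cells per replicate. Try an exposure near two seconds, check for saturation, and then hold it constant. Choose a cutoff that fewer than 2% of killed cells exceed, and accept only HPG signals coinciding with DAPI. Divide positives by all DAPI-stained cells for the active fraction. Each cell's activity is mean grey value × signal area / incubation hours.

A substantial minority should be positive, depending on site and season. Very low counts call for a check of background and chemistry. The procedure rests on little replication, so test cell and signal retention before committing samples to the combination with CARD-FISH.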